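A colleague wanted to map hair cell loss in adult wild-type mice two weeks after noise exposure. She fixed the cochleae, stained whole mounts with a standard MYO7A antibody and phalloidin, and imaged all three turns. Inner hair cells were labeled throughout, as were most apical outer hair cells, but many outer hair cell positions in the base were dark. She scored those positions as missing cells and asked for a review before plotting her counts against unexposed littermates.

Images like these arise when an antibody binds the MYO7A protein that each cell has made from its own gene. Standard antibodies detect several isoforms together, so they label inner and outer hair cells along the whole cochlea.

A similar picture can appear in a healthy ear when the label is a reporter driven by the standard Myo7a promoter. That fragment follows only the canonical isoform and is essentially silent in basal outer hair cells, which apparently use another transcription start. With such a reporter, dark positions could hold living cells, and a different promoter would be needed to see them.

Her label, however, is an antibody applied to wild-type tissue. No promoter fragment is involved, and a surviving basal outer hair cell should stain whichever start site it uses. Her scoring is appropriate.

She should finish in the usual way, checking that the gaps match missing bundles and supporting cell scars in the phalloidin channel. She can then divide missing cells by total positions in each turn and compare exposed mice with their littermates.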